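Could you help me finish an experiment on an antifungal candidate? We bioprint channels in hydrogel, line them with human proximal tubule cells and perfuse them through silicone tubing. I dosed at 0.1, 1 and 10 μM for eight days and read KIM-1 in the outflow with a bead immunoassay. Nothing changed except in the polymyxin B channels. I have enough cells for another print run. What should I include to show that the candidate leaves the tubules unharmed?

Spend that run on counting dead cells. Whatever the device or immunoassay, cells must make and shed KIM-1 before you can detect it. A compound can leave it unchanged at tenfold above a killing concentration while polymyxin B responds normally. Nobody knows how often this happens.

Repeat all doses and both controls for the full eight days, since a short plate assay can miss the damage. Perfuse 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, checking that the dye fills your channels, then incubate for 10 minutes at 37 °C. Count at least three random regions per tubule. Percent viability is 100 × (nuclei − dead cells) / nuclei, with each device as one replicate.

Silicone and hydrogel may take up your drug, so measure parent and metabolites by LC–MS/MS in inlet medium, outflow and lysates, and include a cell-free device.

Extra death means that KIM-1 missed an injury. Claim no detectable injury only if viability holds and exposure is confirmed, ideally across several donors.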